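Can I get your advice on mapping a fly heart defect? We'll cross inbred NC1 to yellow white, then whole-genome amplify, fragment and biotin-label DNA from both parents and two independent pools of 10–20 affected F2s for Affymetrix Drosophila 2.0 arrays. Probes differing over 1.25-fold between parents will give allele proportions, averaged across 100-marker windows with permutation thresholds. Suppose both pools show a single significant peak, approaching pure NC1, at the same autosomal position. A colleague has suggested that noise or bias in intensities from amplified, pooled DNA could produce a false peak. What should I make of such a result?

The obvious reading is that a recessive NC1 allele near the peak contributes strongly to the defect. To fake that, an artefact would have to push a long run of neighbouring probes towards NC1, at the same place in both pools. Random noise largely averages out over 100 markers, and consistent probe or amplification biases are largely calibrated out by the identically processed parents. Small pools can drift by chance, but unlinked regions should centre on 50% NC1 and are very unlikely to approach 100% twice at one position. The linkage interpretation therefore holds. Expect an interval spanning megabases, and narrow it by genotyping individual recombinants and testing deficiencies.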